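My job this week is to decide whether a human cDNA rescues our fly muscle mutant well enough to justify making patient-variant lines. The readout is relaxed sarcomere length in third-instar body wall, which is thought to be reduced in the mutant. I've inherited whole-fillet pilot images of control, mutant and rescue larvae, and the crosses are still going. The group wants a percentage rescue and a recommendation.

The percentage is 100 × (rescue − mutant) / (control − mutant), so it is only as good as those three means. Sarcomeres get longer as third instars grow. If the mutant is small and the cDNA restores growth, I could report rescue of a sarcomere defect that never existed. Pessimistically, a 10% size gap could shift an 8.5 µm sarcomere by 0.85 µm, and real effects may be just 1–1.5 µm.

1. I'll inspect the crosses and replace any TM6B controls carrying Tubby, since the marker shortens sarcomeres and would distort my denominator.
2. I'll use VL3 alone, recording sarcomere length and the distance between attachments for every fibre.
3. I'll plot one against the other for each genotype in the pilot. Other groups' findings are mixed, so I need my own slope. Multiplying it by the mean fibre-length gap estimates the bias.
4. Most importantly, I'll lock in one fibre-length window for all three genotypes before the main comparison. It will be 400–500 µm if they overlap there. If they hardly overlap anywhere, I'll collect better-matched larvae.
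5. I'll dissect similarly sized animals, with extras, and pin them identically because stretching inflates both lengths.
6. I'll average eligible fibres within each larva, log exclusions and verify that fibre lengths are balanced.
7. I'll fit `sarcomere_length ~ genotype + fibre_length + batch` to those averages and test for different slopes between genotypes.
8. If mutant fibres seem hypercontracted, matching could erase a true defect, so I'll present both versions along with body mass.
9. I'll record crawling, because a transgene that weakens contraction could lengthen sarcomeres and mimic rescue. I'll also stain myosin to see whether the A-band changes.

Sarcomere counts won't provide separate support, since at equal fibre length they follow from spacing. I'll calculate the percentage only if a convincing mutant defect remains, and recommend the variant lines only if the cDNA corrects it.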